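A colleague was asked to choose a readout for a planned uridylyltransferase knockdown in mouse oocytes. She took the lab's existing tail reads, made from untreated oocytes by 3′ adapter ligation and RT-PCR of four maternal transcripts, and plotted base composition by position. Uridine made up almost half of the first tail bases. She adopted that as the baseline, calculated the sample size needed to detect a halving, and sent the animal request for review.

Most of us would vet this baseline by tightening the quality filters and plotting it again. That may catch processing mistakes, but any bias from library preparation would survive. Ligation-PCR amplicons can show first-position uridine around ten times as often as another method does. If the true baseline is a few percent, both the sample size and the reason for choosing this readout collapse.

The request should wait for an independent measurement, obtained as follows.

1. Record what the existing library selected. An RT primer ending in thymidines prefers A-ended RNA and cannot fairly count U-only or terminally uridylated tails, which matters particularly for this enzyme.
2. Extract the sequence between UTR and adapter from merged reads, confirming the boundary in the genome. Express uridine at each position as a fraction of the tails extending that far.
3. Obtain ribodepleted RNA-seq from oocytes at the same stage, and score junction-spanning reads for the same four transcripts. This is the essential addition. Existing data may suffice, since a few dozen such reads per transcript can expose a gap this large. Sanger cloning would retain the ligation and PCR biases. Direct RNA sequencing avoids amplification, but homopolymer errors make isolated uridines doubtful.
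4. Tabulate counts by transcript and method. Assess separately whether non-A bases exist, how common they are, and where they fall. Finding some mixed tails in both datasets does not validate a junction peak.
5. Keep the readout only where frequency and position agree, and inspect single reads for uridine followed by adenosine before assuming an order of addition. Otherwise, record the peak as an amplicon result of possibly technical origin, and base no knockdown on it.

Tail length could serve as a separate readout, provided that its trends match a gel, because sequencing tends to read short. Simply dividing the baseline by ten is not acceptable. Evidence on the discrepancy is too sparse to supply a correction, and some junction uridylation is real.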